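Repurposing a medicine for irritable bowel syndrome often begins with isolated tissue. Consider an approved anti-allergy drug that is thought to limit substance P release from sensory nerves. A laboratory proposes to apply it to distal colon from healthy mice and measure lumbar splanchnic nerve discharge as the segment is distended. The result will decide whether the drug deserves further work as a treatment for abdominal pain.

The way the colon is distended determines whether such a drug can show an effect. The conventional ramp, from 0 to 80 mmHg in about 100 seconds, produces strong and reproducible discharge. In ex vivo mouse colon, however, that discharge is not detectably reduced by 100 µM cromolyn, itself an anti-allergy drug that inhibits chemically evoked substance P release. Blocking the peptide's NK1 receptor with 10 µM aprepitant is no more effective. When the colon is filled slowly to 120 mmHg, each drug lowers the overall response by about a third. A conventional screen could thus discard a useful medicine.

Begin by suppressing contractions with atropine and nifedipine, each at 10 µM. Close the outflow and fill at 1 mL/h to obtain two reference ramps from 0 to 40 mmHg. Next, treat separate preparations with the candidate, its vehicle, or 10 µM aprepitant, which serves as the positive control. With treatment continuing, deliver one ramp from 0 to 120 mmHg at 1 mL/h. This lasts roughly 6-10 minutes and goes beyond physiological pressure.

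Neither feature of the test ramp should be trimmed for convenience. The likely explanation for its sensitivity is that it allows time for substance P to be released, but the higher pressure may be responsible instead.

For analysis, subtract baseline discharge and express what remains as a percentage of the peak on the second reference ramp. Plot this against pressure and compare the areas under the curves. Much of the firing survives even receptor blockade, so a partial reduction is the result to look for. Reduced firing alone does not distinguish less release from receptor blockade or lower excitability.

If the candidate lowers the area relative to vehicle, take it forward. If its only failure is on conventional ramps, keep it under consideration and run the slow test.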